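When does more of a useful treatment stop being useful?

Vessel networks grown in gel become tumour-like when fed medium in which tumour cells have lived. About one part in three does the job. Larger shares probably overstimulate the vessels, leaving them too misshapen to carry liquid dependably.

Beads that collect transfer RNA for mass spectrometry have a limit too. Once there are enough to hold the capture probe, adding more to a small digest can weaken the signal, perhaps by impeding product release. In each case, excess undermines the final purpose.

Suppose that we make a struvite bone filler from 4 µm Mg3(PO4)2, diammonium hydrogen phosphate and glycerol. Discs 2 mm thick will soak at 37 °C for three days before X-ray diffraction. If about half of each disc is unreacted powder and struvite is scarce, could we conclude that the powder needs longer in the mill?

That inference assumes that output is still climbing at an already strong setting. Here fineness takes the place of medium dose or bead mass, and struvite that of flow or signal, though the mechanisms differ. Fines probably limit water penetration, so further grinding would pursue the likely cause of the failure.

In these water-free pastes, fine powder converts no better than coarse and can yield dittmarite, the monohydrate, almost to the exclusion of struvite. Thin discs offer no assurance against this.

1. Remake the paste with powder near 13 µm.
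2. If injection needs easing, also prepare a 3:1 coarse-to-fine blend.
3. Hold the salt at 20% of powder mass and the loading at 2.95 g/mL.
4. Quantify the phases at three and seven days, and adopt the least fines that handle acceptably.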